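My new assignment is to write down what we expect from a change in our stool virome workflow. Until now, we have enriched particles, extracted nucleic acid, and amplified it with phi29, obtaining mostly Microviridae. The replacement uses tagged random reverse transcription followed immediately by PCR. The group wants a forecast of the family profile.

Reads from this workflow come from molecules that acquire a tag at both ends. Reverse transcriptase copies DNA as well as RNA, and single-stranded genomes accept primers while duplexes remain closed. Without cleanup, leftover primer could add the other tag during PCR. Although that mechanism is unconfirmed, I cannot treat the missing second-strand step as a barrier.

I will calculate maximum carryover as the primer concentration in reverse transcription times the transferred volume, divided by PCR volume. A few tenths of a micromolar is a working concentration.

My forecast is therefore that Microviridae will stay about as dominant, or rise somewhat. Support is limited and other groups' experience varies, so I will process several donors both ways, map to our assemblies plus a gut virus catalog, and compare within each person. I would reconsider if we added cleanup or heat denaturation with tagged Klenow extension.

Agreement would leave true abundance unresolved, since both workflows may favor single strands. For that, I need quantitative PCR on unamplified extract.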